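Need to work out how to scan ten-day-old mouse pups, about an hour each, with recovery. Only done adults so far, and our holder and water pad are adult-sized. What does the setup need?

Above all, it needs reliable warming, because pups this age cool within minutes.

1. Make a padded insert for a 5 to 7 g pup, with a small nose cone, soft head restraint and your smallest suitable coil.
2. Add regulated warm air, since the adult pad makes poor contact. Hold 36 to 37 °C, using a fine fiber-optic probe. Turning up the pad instead can overheat the skin touching it despite a normal core, so check that contact stays below about 39 °C.
3. Induce with about 3% isoflurane and maintain at 1 to 1.5%, watching breathing with a small pillow sensor.
4. Recover the pup in warmed home bedding, return it once pink and active, and confirm nursing.

Keep separation under about 90 minutes, leave littermates with the dam, and check next-day weight. Rehearse with a warm 6 mL water phantom, and include anesthesia-matched controls if you're studying development.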